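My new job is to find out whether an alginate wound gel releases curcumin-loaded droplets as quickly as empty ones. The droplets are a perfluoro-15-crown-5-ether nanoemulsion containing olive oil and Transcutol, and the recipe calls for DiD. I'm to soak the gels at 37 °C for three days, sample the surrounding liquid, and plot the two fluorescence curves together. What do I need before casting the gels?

I need to know that equal amounts of the two emulsions give equal light. Curcumin's peaks are nowhere near DiD's, yet this kind of emulsion can be dimmer with the drug aboard, which I would mistake for slower release. DiR keeps comparable brightness. That contrast has little replication behind it, so I'll check my own recipe.

I'll prepare duplicate loaded and empty batches in one day from one DiR stock, with the final oil and dye concentration. After identical storage, I'll read them together, neat and in twofold water dilutions down to 1:16. Loaded divided by empty should be 1 within the batch spread.

The warm soak is a separate problem, because both dyes lose signal in these emulsions over 72 hours at 37 °C. I'll compare warm aliquots with ones held at 4 °C. Replacing olive oil with Miglyol 812 lessens the loss for 25 µM DiR with curcumin, without stopping it, and would mean repeating the brightness comparison.

I'll order DiR and cast the gels once both checks are satisfactory.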